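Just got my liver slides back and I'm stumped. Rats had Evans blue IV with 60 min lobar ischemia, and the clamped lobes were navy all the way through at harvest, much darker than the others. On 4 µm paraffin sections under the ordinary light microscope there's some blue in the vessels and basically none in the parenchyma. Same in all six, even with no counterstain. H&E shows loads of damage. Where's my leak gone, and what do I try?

Any leaked protein is probably still there. In thin brightfield sections, Evans blue can show in vessels yet be invisible outside them, even in a navy organ. This happens in ischemic kidney and may well apply to liver. Whether the dye washes out or is just too faint at 4 µm is uncertain.

1. Rescue your blocks by staining for rat IgG with HRP polymer and DAB, comparing unclamped lobes. Quench peroxidase well. Avoid albumin staining and biotin detection, since hepatocytes contain both.
2. Check a section under a Cy5 filter, which detects residual dye much more sensitively.
3. Next time, flush with saline and snap-freeze tissue for fluorescence on unwashed 10 µm cryosections. Extract a weighed piece in formamide and read at 620 nm for quantity.

Your blue vessels show where blood arrived after injection. Sinusoids normally pass albumin, so the navy colour may reflect dye in dead hepatocytes and congested vessels as well as leak. Compare the staining with necrosis on adjacent H&E.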